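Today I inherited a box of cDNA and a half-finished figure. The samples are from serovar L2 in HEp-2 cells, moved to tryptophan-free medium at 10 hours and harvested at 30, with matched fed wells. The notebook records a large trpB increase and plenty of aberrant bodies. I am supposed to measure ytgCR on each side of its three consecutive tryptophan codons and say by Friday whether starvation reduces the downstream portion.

The arithmetic is easy: I check that the primers are 95–105% efficient and compare 2^(Ct5′ − Ct3′) between conditions. But what would an unchanged ratio mean? These wells could be persistent, with trpRBA up a hundredfold, and still show no polarity. Presumably leftover host tryptophan keeps some tRNA charged, although that is an inference and the treatment comparison is thinly supported.

I need cultures in which polarity demonstrably occurs. I'll infect HeLa cells and apply 120 µM indolmycin from hour 8 to hour 28, omitting tryptophan because it competes with the drug. Fed wells and tryptophan-free vehicle wells go on the same plate. For confirmation in our HEp-2 cells, I'll titrate interferon-gamma around 0.5 ng/mL.

My acceptance test will be a decline in ytgD:ytgA against fed wells. A low value alone proves nothing, as ytgD starts at least fivefold lower. Equally spaced groEL_1 amplicons should hold steady.

If the inherited samples come out flat, Friday's answer is that medium-only limitation gave no detectable polarity, with the harsher treatments pending.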